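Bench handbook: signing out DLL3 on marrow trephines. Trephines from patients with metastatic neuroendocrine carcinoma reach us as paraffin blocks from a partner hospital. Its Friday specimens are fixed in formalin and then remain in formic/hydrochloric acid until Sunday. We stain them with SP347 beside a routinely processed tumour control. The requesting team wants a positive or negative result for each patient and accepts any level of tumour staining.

Most people would check the control and accept any staining. That control never met the acid, which can both create and erase signal.

1. Confirm the decalcifier and duration, because the concern is prolonged strong acid. Evidence is sparse, and short exposures are untested.
2. Record cytoplasm and membrane separately, because genuine expression is typically granular and cytoplasmic.
3. Report membranous-only staining after these weekend exposures as "indeterminate, possible decalcification artefact", however widespread, because neither a positive nor a negative call is safe.
4. Request undecalcified tumour, ideally from the same lesion, because restaining cannot reverse the damage.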